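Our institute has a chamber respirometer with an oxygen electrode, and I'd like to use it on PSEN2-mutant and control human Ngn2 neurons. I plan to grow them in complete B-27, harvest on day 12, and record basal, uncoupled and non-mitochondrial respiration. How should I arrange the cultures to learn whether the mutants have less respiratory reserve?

Your electrode records a reserve shaped by days in culture, where antioxidants may cushion the mutants' stress. Presenilin mutants show no shortfall at day 12 in routine medium. One emerges in a B-27 minus antioxidants formulation, by day 12 if you co-induce miR-9/9* and miR-124 and otherwise by day 20. Confirm this locally, as outcomes differ among groups. At both ages, divide uncoupled by basal respiration after subtracting non-mitochondrial consumption from each. Prefer the formulation if it consistently exposes or deepens a shortfall without harming controls. Plate enough to split both lines between both media on day 5.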